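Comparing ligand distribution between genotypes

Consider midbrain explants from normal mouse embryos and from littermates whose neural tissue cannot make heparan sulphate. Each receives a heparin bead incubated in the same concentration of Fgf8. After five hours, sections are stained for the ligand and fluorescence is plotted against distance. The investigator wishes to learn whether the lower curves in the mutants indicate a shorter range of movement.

Equal loading guarantees equal sources only at implantation. Tissue lacking heparan sulphate can deplete its bead, so an initially strong gradient may later look feeble. Fix both genotypes at one and two hours as well as the endpoint. Quantify an unsaturated band immediately inside every bead's boundary, subtracting the signal of blank beads. Assign gradient differences to the tissue only at times when these values agree, and report depletion where they diverge. Normalising to the final bead value is not a validated remedy, since earlier output also shaped the gradient.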